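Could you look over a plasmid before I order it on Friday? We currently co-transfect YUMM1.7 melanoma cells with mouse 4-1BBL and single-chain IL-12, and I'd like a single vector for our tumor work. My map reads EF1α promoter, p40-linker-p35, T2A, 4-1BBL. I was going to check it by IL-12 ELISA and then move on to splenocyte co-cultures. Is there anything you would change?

Yes, swap the genes. 4-1BBL is a type II protein, and behind IL-12 you should expect to lose nearly all ligand-positive cells, even though your ELISA will probably look fine. Moving it forward puts a T2A tail on its receptor-binding end, which is much the smaller price.

Order Kozak, full-length 4-1BBL without its stop codon, T2A, IL-12, stop. Leave the ligand's signal anchor alone and don't give it a leader. Keep the p40 signal peptide and leave out the one from p35.

Transfect it beside your current plasmid mixture, matching total DNA mass. Around 48 hours later, run flow for 4-1BBL on unpermeabilized cells as well as the ELISA, and proceed only if both products are there. The evidence comes from a single cell line, so yours needs this check.

Then do the co-culture. IFNγ may be severalfold lower than with two plasmids. If so, blot for uncleaved product, but don't drop a well-expressed vector for low IFNγ alone, because it may still be useful in mice.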